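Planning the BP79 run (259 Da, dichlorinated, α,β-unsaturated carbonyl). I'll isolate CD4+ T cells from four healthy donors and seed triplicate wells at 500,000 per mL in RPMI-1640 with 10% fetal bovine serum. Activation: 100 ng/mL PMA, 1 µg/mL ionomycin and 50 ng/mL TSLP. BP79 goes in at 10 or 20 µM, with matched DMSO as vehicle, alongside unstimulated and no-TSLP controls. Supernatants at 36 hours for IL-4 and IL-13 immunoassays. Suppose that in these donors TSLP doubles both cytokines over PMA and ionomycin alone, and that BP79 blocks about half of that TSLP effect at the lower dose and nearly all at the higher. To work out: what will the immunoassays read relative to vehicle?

Let the output with PMA and ionomycin alone be one unit. TSLP raises the vehicle wells to two units, of which only one depends on TSLP. Blocking half of that increment leaves 1.5 units, and blocking nearly all leaves just over one.

If the run misled despite normal controls, the likeliest cause would be something occurring only in wells containing BP79. An α,β-unsaturated carbonyl can react with protein cysteines, potentially impairing activation or survival over 36 hours. Vehicle, unstimulated and compound-free no-TSLP wells would reveal none of this. An additional 30% general suppression would, for example, turn readings of 75% and 50% into roughly 53% and 35%. However, reactivity within this chemical class spans orders of magnitude, and neither the motif nor the two chlorines establishes such an effect at 10–20 µM. It is a possible explanation for unexpectedly low readings, but insufficient grounds for predicting them.

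The same chemistry could allow serum albumin to bind or consume the compound. That could reduce potency, but the stated inhibition already describes what these doses achieve in these cultures, so a further correction would count the loss twice.

Carried-over BP79 could also modify the cytokines or assay antibodies. This is unlikely to matter, since their cysteines are largely tied up in disulfides and serum protein offers far more abundant targets.

Both IL-4 and IL-13 should therefore read about 75% of the TSLP-containing vehicle at 10 µM and about 50–55% at 20 µM, calculated within each donor. Near-complete TSLP blockade will appear as a halving, bringing the signal close to the no-TSLP control. Readings clearly below that level would suggest an additional action, which BP79 wells without TSLP and a viability measurement would help identify.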